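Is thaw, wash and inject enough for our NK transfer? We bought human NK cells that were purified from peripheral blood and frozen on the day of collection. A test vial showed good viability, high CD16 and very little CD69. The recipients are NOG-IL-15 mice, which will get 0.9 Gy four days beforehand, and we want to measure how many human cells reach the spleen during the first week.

Early weight loss after NK transfer appears to reflect how activated the cells are at injection. That is why cells expanded with feeders and cytokines are rested without cytokines for two to four days before entering irradiated IL-15 transgenic mice. Yours were frozen on collection day and never expanded, and their CD69 is already low. A rest would sacrifice cells for no expected benefit.

Thaw, wash, count viable cells and inject intravenously as planned. Take baseline and daily weights, and follow your usual approved humane endpoints.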